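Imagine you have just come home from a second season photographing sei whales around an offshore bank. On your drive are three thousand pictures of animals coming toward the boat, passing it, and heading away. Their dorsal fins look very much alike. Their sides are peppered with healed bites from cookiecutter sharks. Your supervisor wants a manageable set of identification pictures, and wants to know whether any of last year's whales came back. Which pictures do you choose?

Think about how you find a dent in a car door. Facing it squarely, you may see nothing, but step to one side and it appears. A healed bite is also a dent, and it can be plainer at a slant, probably because shading reveals its depth. The textbook demand for a close broadside view was designed for fin outlines. Apply it here and a returning whale may get a second name.

So keep whatever shows readable features, however angled, distant, or partial. For each whale, save the best view of each body region from every side and angle you have. The departing shot does not duplicate the passing shot.

Then give two grades. For scars, use just focus and contrast. For fins, add angle and how completely the fin shows. One photograph can be excellent on the first and poor on the second, and you keep it.

The evidence here is observational, with no established best angle. Follow a familiar scar through several surfacings and see for yourself where it appears and vanishes.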